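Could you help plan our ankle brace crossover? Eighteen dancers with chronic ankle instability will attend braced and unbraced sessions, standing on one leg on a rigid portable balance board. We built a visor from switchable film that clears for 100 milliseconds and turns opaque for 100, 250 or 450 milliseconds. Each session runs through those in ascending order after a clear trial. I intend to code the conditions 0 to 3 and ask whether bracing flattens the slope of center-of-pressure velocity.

Replace the slope with comparisons at each setting. Your visor works like strobe goggles, in that a longer opaque period removes more vision but also slows the switching. Velocity may jump between codes 0 and 1 and then stay level or fall, and a straight line would blur any brace effect.

1. Describe each setting with two numbers. Divide opaque time by cycle time for occlusion, and take the reciprocal of cycle time in seconds for frequency. You have 50% at 5 Hz, 71% at 2.9 Hz and 82% at 1.8 Hz.
2. Write down your predictions. Expect a large rise over clear viewing, perhaps around half, and an equal or smaller rise at the slower settings. Evidence that the fastest is worst for unstable ankles is slim, and trained dancers may differ.
3. Pilot all three settings with eyes-open and eyes-closed trials to see how your own visor behaves.
4. Counterbalance visor order as well as brace order. With an ascending sequence, you could not distinguish practice from a benefit of slower flicker. Three settings have six orders, so assign three dancers to each.
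5. Choose total or mediolateral velocity in advance. Calculate 100 × (condition − baseline) / baseline from each session's clear trial, and examine raw values too, since the brace may shift the baseline.
6. Fit a repeated-measures model with brace and setting as categories. Test their interaction two-sided before averaging across settings, and report the brace effect at each.
7. Record every failed attempt and look for order effects, because retries give the least stable dancers extra practice and fatigue.
8. Use words such as "mild" and "severe" only if the velocities justify them.

If you also want the effect of occlusion alone, fix the cycle at 200 milliseconds and vary the opaque share, after confirming that the film switches quickly enough.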